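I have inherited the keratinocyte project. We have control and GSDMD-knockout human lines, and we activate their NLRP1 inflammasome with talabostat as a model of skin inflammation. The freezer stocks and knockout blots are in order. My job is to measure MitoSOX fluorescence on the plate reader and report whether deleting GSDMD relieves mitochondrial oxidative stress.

What will be left in the wells when I read them? Controls may have ruptured while knockouts remain, so a stronger response per control cell could disappear from the total. I need the pores working and the cells retained, which is what glycine offers.

I will run both lines, treated and untreated, with and without 5 mM glycine, starting an hour before talabostat and continuing through the final read. This has little validation beyond infected mouse macrophages, so protection must be demonstrated here. Before staining, I will calculate percent lactate dehydrogenase release as 100 × (sample − untreated)/(fully lysed − untreated). Unless glycine brings controls near the knockouts, I will cut the dose or duration.

Then I will load 2 µM MitoSOX for 30 minutes at 37°C, wash, read at 510/580 nm and divide blank-corrected values by their matching untreated values. A control excess emerging with glycine, supported by a genotype-by-glycine interaction across independent runs, would point to masking. I also need cell counts and images, since apoptosis, detachment and nuclear staining could still mislead me.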